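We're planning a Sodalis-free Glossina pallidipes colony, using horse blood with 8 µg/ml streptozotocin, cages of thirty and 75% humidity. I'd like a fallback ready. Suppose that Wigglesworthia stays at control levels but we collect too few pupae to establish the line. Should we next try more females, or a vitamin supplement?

Both fallbacks assume that the treatment is harmless because the beneficial bacterium survives it. However, a compound can damage the host without touching that bacterium. Vitamins would then address a shortage you have no evidence for, and extra females would suffer the same damage, costing you another round.

In G. morsitans morsitans, 2.5–20 µg/ml shrivels the ovaries and stops deposition after one cycle despite normal Wigglesworthia, probably through toxicity to the fly. Continuous feeding at 0.5 µg/ml leaves fecundity intact and produces cleared offspring. For your species this is a suspicion, which dissecting treated and untreated ovaries would test.

I would try less drug, preferably from the outset. Pilot 0.25, 0.5 and 1 µg/ml in every meal from emergence, beside untreated controls. Keep all pupae, count larvae per surviving female through at least two cycles, and adopt the lowest dose giving Sodalis-free offspring with sustained deposition.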